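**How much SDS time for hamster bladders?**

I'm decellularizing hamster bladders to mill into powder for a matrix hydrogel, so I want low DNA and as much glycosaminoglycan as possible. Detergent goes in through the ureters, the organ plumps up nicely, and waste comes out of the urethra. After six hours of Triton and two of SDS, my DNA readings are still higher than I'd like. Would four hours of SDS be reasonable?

**Best answer:** Snip off the apex first, since powder doesn't require an intact organ. Let detergent run straight out, and enlarge the hole if you see any plumping.

In rat bladders, filling leaves roughly double or triple the DNA, thins the wall and strips much of the collagen and glycosaminoglycan. Free drainage keeps both near native levels. Giving a filled bladder more SDS mostly costs you matrix.

The evidence is slim and doesn't establish hamster settings, so run a few opened bladders on your current schedule and compare their DNA and matrix with your earlier batch and untreated tissue.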